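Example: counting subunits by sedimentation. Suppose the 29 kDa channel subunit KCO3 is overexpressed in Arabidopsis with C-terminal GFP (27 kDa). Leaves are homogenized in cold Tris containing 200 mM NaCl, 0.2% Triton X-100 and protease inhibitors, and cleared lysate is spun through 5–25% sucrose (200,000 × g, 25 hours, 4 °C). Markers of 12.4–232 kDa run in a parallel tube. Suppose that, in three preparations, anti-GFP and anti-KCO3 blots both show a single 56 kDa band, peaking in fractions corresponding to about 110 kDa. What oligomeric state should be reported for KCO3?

Report KCO3-GFP as a dimer in these detergent extracts. One fusion subunit is 29 + 27 = 56 kDa, so a peak near 110 kDa fits two copies. A tetramer, at 224 kDa, would run much closer to the largest marker. Both antibodies detect the same single band in all three preparations, so the peak represents intact fusion protein.

Could bound Triton make a monomer look twice its size? A membrane protein can carry tens of kilodaltons of detergent, but sedimentation depends on buoyant mass and drag. Triton is only slightly denser than water, so each gram contributes roughly a third as much buoyant mass as a gram of protein, and even less in sucrose. It also enlarges the particle, and the extra drag offsets much of that gain. As a rough estimate, a monomer carrying a whole micelle would run like a soluble protein of 60–70 kDa, well short of the observed peak.

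The result is therefore two subunits per solubilized complex.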